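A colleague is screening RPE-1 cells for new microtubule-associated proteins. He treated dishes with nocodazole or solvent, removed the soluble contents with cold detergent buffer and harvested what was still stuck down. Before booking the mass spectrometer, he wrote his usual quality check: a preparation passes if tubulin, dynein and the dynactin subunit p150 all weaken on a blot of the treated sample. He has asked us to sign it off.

These samples contain nuclei as well as cytoskeleton, and the proteins held on nuclei also respond to nocodazole. A band changes by whatever other retained structures gain, less whatever microtubules lose. Tubulin should drop sharply, but expect more dynein, dynactin, BICD2 and LIS1, apparently because they gather on the nuclear envelope and resist extraction there. His rule could therefore reject a perfectly good preparation.

He should instead pass samples on depletion of tubulin together with EML4 or MAP4, and judge the drug dose by tubulin staining. Dynein and p150 should not be reassigned as loading controls either.

In the screen itself, he should keep two lists. Depleted proteins are candidate microtubule binders. Enriched proteins are candidates for relocation, particularly when several belong to one complex, and they may still bind microtubules.

The fractionation evidence rests on one human line, and movement of some partners is inferred. To check his own cells, he should stain DYNC1LI1 on treated and control coverslips, both intact and extracted, looking for a nuclear rim that survives detergent.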